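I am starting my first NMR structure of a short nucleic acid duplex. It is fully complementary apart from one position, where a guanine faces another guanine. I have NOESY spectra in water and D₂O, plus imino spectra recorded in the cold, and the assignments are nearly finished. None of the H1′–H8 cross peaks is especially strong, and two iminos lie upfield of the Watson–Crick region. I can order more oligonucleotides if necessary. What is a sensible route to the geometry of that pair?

Take an exchanging Hoogsteen pair as your working model, with the guanines trading syn and anti roles.

It is tempting to call both anti, since a syn H1′–H8 contact (2.5 Å) should give about ten times the NOE of an anti one (3.7 Å). But slow to intermediate exchange can broaden that peak until it looks weak. Counting iminos will not decide the matter either, since both carbonyl-bonded and exposed iminos can appear upfield.

1. Draw hydrogen bonds from the anti base's imino to the syn base's O6, and from its amino to N7. The syn imino faces solvent.
2. Inspect the spectra for broad aromatic and NOESY peaks and extra iminos from neighboring pairs. Never turn broadened intensities into distances. With symmetric flanks, your two iminos represent the syn and anti states, and both residues contribute to each. Asymmetric flanks may favor one orientation.
3. Make the key test sample by replacing one guanine with N1-methylguanosine. It cannot donate an imino bond but fits the syn position, so it traps one orientation. An alternative is 8-bromoguanosine, which favors syn.
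4. Record an aromatic carbon–proton correlation spectrum. A syn C8 sits about 4 ppm downfield of helical anti values. Confirm it with an H1′–H8 NOE nearly as strong as cytosine H5–H6. In RNA, an unshifted C1′ does not rule out syn.
5. Overlay the original and methylated imino spectra. The syn imino should disappear with little movement elsewhere. If many peaks move, the methyl may have imposed a new structure.
6. Calculate each orientation on its own. For RNA, allow trans α and γ torsions and a C3′-endo sugar at the syn residue. Do not apply the short C1′–C1′ distance of purine–pyrimidine Hoogsteen pairs.

Crystal structures and independent NMR work support this geometry, but the trapping evidence covers only a few short duplexes near pH 5.4. Let steps 4 and 5 decide for your sample.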